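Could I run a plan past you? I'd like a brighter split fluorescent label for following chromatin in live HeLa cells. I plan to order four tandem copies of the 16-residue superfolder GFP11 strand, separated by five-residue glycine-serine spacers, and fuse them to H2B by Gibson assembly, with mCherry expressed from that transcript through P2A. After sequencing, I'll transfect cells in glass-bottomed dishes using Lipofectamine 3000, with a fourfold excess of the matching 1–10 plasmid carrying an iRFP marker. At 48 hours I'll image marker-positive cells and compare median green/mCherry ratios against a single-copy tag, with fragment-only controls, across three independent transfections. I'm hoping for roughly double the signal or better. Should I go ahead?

Consider a newly made H2B molecule carrying your tag. It separates from mCherry during translation, enters the nucleus and is deposited in chromatin, staying dark until GFP1–10 binds and the chromophore matures. Access should not be a serious obstacle, since GFP1–10 is small enough to pass through nuclear pores and H2B tolerates terminal fusions. Maturation takes time, but H2B is long-lived, so much of the pool should be fluorescent by 48 hours.

Crowding is the next possibility, because four barrels must assemble on one short peptide. Flexible five-residue spacers should give them enough room, and each barrel shields its chromophore from contact quenching. Occupancy may be incomplete, but doubling the signal needs only roughly half the per-site performance of the single tag. A shortage of GFP1–10 could also compress the gain. A fourfold plasmid excess does not guarantee a protein excess, but together with selecting iRFP-positive cells it makes severe shortage less likely, and any shortage would tend to understate your improvement.

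The mCherry spreads through the cell and turns over differently from the histone, so the ratio is not an absolute brightness per molecule. However, both constructs share that arrangement and are measured at the same time, making the comparison fair. Separation at P2A also largely removes energy transfer from green to red, while your fragment-only controls cover background. The repeats could misassemble during Gibson cloning, but sequencing will catch that. Finally, a bulky tag could disturb chromatin at high expression, although tagged molecules are diluted among endogenous H2B and gross clumping would show in your images.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, and moderately confident that you will reach double the signal, though a full fourfold gain is less certain.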